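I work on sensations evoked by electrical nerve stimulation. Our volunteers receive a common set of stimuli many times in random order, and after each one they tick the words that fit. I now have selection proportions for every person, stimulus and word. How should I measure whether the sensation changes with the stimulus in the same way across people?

People often tick different words for the same stimulus, even when they agree on where the sensation changes. Word-by-word correlations can therefore badly understate agreement. Removing each word's baseline cannot help, because the changes remain in different columns.

Work within each volunteer first. For every two stimuli, subtract their word proportions, square the differences, add them and take the square root. List each stimulus pair once, omitting self-comparisons. Then calculate Pearson's r between these lists for every two volunteers and average. This measures whether they find the same stimuli alike, though it cannot establish identical sensations.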